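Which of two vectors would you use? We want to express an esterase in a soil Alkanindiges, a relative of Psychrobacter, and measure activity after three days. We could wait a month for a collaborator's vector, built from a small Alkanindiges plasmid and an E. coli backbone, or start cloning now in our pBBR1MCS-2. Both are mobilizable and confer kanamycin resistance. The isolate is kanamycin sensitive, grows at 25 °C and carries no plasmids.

People often worry about natural drug resistance in soil isolates, but yours is sensitive to the antibiotic that both vectors use.

The important difference is where their replication systems come from. A plasmid has to have its replication gene expressed and recruit the cell's enzymes to its origin. One drawn from the same genus has some history of doing so in similar cells, whereas a generalist may have gaps in its range that nobody has mapped.

If your isolate falls into such a gap for pBBR1, starting now would buy you a finished construct and no transconjugants. You might even decide that the organism can't be conjugated.

There is a precedent in Psychrobacter, where pBBR1MCS-2 can fail, and can become usable when given a native plasmid's replication module. Replication is the likely barrier, though the molecular cause is unknown. Even there the picture varies by laboratory, with the plain vector working in at least one strain. For Alkanindiges, this is only a suspicion to be tested.

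I would request your collaborator's vector as the default, and hold off cloning. Mate empty pBBR1MCS-2 into the isolate while you wait, and test the empty shuttle when it comes, including a permissive host to confirm transfer. For each, try to recover intact plasmid from purified colonies, and measure retention after three days without kanamycin. Commit the esterase to a backbone only when it has met both tests in your isolate.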